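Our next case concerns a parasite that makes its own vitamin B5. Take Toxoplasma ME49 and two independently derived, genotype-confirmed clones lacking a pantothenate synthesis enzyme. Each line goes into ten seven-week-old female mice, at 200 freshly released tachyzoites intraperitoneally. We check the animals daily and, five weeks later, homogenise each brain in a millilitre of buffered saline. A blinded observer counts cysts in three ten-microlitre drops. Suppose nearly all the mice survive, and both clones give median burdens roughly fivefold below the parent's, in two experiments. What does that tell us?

We count only 3% of each brain, so we should ask whether sampling noise could produce the gap. Each cyst seen represents about 33 per brain. An illustrative burden of 1,500 would give us about 45 cysts, against nine after a fivefold drop, with counting errors of roughly seven and three. Across ten mice per line and two experiments, that noise is far too small. Nearly all the mice survive, so we are not comparing selected survivors, and agreement between independent clones makes a stray mutation unlikely. We conclude that the enzyme is needed for a normal brain cyst burden at five weeks, although some cysts still form without it.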